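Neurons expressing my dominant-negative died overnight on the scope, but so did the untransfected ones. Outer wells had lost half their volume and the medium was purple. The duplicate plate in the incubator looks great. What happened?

The stage incubator almost certainly lost control of both humidity and CO2. Evaporation concentrated the salts, and purple medium means it went alkaline. Either can kill neurons, so this run says nothing about your construct.

Check the cylinder, valve, tubing and lid seal, and refill the humidifier. An interrupted supply of humidified gas could explain both problems. Verify 37 °C in a well with a probe, too.

Next time, use inner wells, fill the outer ones with sterile water, and equilibrate the chamber for an hour. Run a medium-only plate overnight first, checking its colour and weight. If CO2 stays unreliable, use a sealed plate with supplemented Hibernate medium and the gas off.

Once that works, image a few wells of your duplicate, leaving others unilluminated to check for phototoxicity.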